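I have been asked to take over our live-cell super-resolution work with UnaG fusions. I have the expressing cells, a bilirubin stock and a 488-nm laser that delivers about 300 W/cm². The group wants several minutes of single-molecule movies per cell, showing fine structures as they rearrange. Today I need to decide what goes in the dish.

My instinct is to keep things aerated, since switching involves oxidation and cells breathe. Yet air makes UnaG go dark about five times sooner, costing photons, and this much light can immobilize unprotected cells. Scavenging preserves blinking and should protect them. I'll therefore mix 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin into phenol-red-free, high-glucose DMEM just before imaging, with 2% w/v glucose and 75 mM HEPES, pH 8, against acidification. I'll stop within 15 minutes, restore growth medium and check movement for hours, because survival evidence is limited to one line.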